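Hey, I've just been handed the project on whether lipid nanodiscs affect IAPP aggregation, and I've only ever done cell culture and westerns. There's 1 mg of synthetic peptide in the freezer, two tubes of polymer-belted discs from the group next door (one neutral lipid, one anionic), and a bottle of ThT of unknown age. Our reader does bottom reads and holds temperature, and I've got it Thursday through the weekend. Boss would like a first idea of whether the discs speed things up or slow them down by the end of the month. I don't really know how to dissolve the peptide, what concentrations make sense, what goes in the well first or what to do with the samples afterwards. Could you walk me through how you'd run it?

I'd follow ThT fluorescence with each disc type, plus the belt polymer alone, which can itself alter aggregation. Ask next door for some, along with their lipid concentrations.

1. By Wednesday, dissolve the peptide (check it's human and amidated) at 1 mg/mL in HFIP in a fume hood. Leave an hour, split into 50 µg aliquots, dry and freeze.
2. Buy fresh ThT if possible. Filter a 1 mM aqueous stock and check a dilution at 412 nm (extinction coefficient about 36,000 per M per cm).
3. Use black, clear-bottom, nonbinding plates and 20 mM Tris, 100 mM NaCl, pH 7.4. Avoid calcium and magnesium, which can precipitate discs.
4. Plan triplicate 100 µL wells with 10 µM IAPP, 20 µM ThT and 0, 10, 100 or 500 µM lipid. Include peptide-free blanks.
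5. Add buffer, ThT and discs first. Dissolve each aliquot in 13 µL DMSO (about 1 mM) and add 1 µL per well last, working quickly.
6. Seal and read every five minutes at 25 °C without shaking, using 440 nm excitation and 485 nm emission. Expect a rise within hours to a day.
7. Compare times to half-maximum, since discs can change brightness. Flat or weak curves may still hide plenty of fibrils, as some polymers may coat them and block ThT. To check whether yours does, get negative-stain TEM of those wells, the peptide-only control and discs alone, all sampled together once the control plateaus. Until then, report only reduced ThT fluorescence for those wells.

Repeat on Saturday, halving the peptide if it was too fast or doubling it if too slow.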